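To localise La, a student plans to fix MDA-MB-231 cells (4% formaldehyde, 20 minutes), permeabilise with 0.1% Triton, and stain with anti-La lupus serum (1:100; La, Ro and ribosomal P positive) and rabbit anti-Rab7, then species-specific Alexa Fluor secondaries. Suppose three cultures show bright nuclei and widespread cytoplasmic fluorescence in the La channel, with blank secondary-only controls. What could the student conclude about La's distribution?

Fluorescence in the La channel reports wherever human IgG has bound, regardless of its antigen. This serum is already known to recognise at least three targets. Ribosomal P proteins are abundant throughout the cytoplasm, and antibodies against them characteristically give diffuse cytoplasmic staining in fixed, permeabilised cells. Ro can contribute both nuclear and cytoplasmic signal, and lupus sera often contain further antinuclear antibodies.

For these antibodies to be harmless, their contribution would have to be small beside that of anti-La. At 1:100, a dilution typical of those used to detect such autoantibodies, there is no reason to expect this. If the cytoplasm contained no La at all, the likely image would still be bright nuclei with widespread cytoplasmic fluorescence. Even without any La in the cell, both compartments could stain.

The blank secondary-only controls exclude appreciable autofluorescence and nonspecific secondary binding, but say nothing about what the serum recognises. Overlap with Rab7 would not help, since a widespread ribosomal signal will overlap endosomes at ordinary optical resolution.

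The student can conclude only that the serum's antigens are present in both nucleus and cytoplasm. The nuclear signal is consistent with La's known predominant location, but the cytoplasmic signal cannot be assigned to La and probably comes substantially from ribosomal P. Some La may truly be cytoplasmic. Establishing that requires a monospecific or affinity-purified anti-La antibody, with loss of signal after La knockdown. Preabsorbing the serum with recombinant La would also show how much of the present pattern depends on it.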